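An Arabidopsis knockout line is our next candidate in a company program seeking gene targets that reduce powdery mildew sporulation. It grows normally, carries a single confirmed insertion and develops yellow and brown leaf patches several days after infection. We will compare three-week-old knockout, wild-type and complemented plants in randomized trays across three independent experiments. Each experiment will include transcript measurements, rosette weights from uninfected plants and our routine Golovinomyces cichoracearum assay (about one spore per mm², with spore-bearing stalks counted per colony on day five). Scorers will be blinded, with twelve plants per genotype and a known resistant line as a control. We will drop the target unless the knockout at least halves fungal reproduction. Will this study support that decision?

An unrelated mutation could make this line look resistant, but the single insertion and complemented plants let us tie any effect to the gene. Poor growth is also an unlikely explanation, since the line grows normally and we will have rosette weights. Noise seems manageable too. Twelve plants per genotype in three randomized, blinded experiments should ordinarily reveal a halving, provided we treat plants as the replicates.

What needs more thought is the yellowing and browning. Patches appearing several days after infection suggest a late defense involving host cell death. Powdery mildew needs living cells, so such a response could allow normal establishment and then cut off the food supply for sporulation. On day five, stalk production is only getting started. We could therefore count similar numbers in both genotypes shortly before their reproductive output diverges.

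The sparse inoculum could compound this. One spore per square millimeter gives separate, countable colonies, but each challenges only a small area of leaf. If the patches depend on signals accumulating from many nearby infection sites, isolated colonies may barely trigger them, even though a heavily infected leaf would strongly restrict the fungus. Our resistant control would not reveal that blind spot unless its resistance worked the same way, and transcript changes cannot tell us how many spores are made. The patches might instead be mere damage, but a negative result in this assay would not distinguish those possibilities.

As it stands, the study could support keeping the target, but it could not safely support dropping it. I am fairly confident that the risk of a false negative matters here, although whether the knockout is actually resistant remains open. Within each experiment, we should add a densely inoculated set of the same genotypes and measure spores per unit leaf area at about eight to ten days, after the patches have developed. We should drop the target only if reproduction fails to halve in that comparison as well.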